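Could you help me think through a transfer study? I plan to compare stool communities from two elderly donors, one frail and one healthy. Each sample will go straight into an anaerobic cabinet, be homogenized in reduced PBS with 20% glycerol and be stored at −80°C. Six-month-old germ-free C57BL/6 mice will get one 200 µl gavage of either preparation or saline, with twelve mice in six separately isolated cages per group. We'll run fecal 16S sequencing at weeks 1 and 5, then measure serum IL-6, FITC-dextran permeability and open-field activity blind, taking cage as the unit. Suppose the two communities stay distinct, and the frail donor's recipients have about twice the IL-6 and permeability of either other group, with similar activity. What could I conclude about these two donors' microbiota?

The first thing I notice is that each community comes from one person, so your six cages per group replicate the transfer of that sample. That would matter for a claim about frail and healthy elderly people in general, where you would have only one donor of each kind. Your question is about these two donors' microbiota, however, and separately isolated cages are the right replicates for it.

The comparison is well controlled. Both samples get the same handling and glycerol vehicle, the outcomes are measured blind, and the sequencing confirms that recipients carried distinct communities through week 5. The healthy donor's group also shows that colonization with human stool does not by itself produce the rise.

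Provided the twofold differences stand clear of the variation between cages, you could conclude that transferring this frail donor's stool community causes higher serum IL-6 and greater intestinal permeability in germ-free C57BL/6 mice than transferring this healthy donor's community or giving saline. The healthy donor's community left both measures near germ-free levels, so the difference reflects an increase caused by the frail donor's material. Neither community detectably changed open-field activity over this period.

That is a sound causal result about these two communities as they establish in mice. Whether the leakiness drives the IL-6, and whether other frail donors share the effect, would be questions for later experiments.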